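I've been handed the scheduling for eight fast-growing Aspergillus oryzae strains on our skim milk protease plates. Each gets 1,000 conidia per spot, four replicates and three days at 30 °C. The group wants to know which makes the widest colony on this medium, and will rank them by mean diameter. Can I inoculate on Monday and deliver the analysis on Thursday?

These plates have a growing source in the middle of its own signal, and such a source can overrun the signal and make it look small. With A. oryzae, mycelium covers the cleared milk, so fast strains can seem poor secretors. Ranking halos could mean another week at 4 °C, to let digestion move beyond the halted colonies.

But that error needs the clearing to enter the result, and my ranking uses only colony diameter. The hyphal edge is in plain view whether or not a halo lies beneath it. I'll spot on Monday, measure two perpendicular diameters per colony at 72 hours, and send the means and their spread on Thursday.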